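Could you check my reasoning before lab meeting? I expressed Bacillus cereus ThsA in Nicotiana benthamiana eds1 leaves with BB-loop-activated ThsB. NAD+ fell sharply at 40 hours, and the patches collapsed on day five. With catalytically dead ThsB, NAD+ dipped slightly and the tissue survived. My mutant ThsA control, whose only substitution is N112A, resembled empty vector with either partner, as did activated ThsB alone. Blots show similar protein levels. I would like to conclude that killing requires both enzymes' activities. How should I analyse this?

Your conclusion is supported, and the ordinary comparisons will do. A ThsA control needs extra scrutiny when its mutation lies in the SLOG signal pocket, because that domain appears to hold the NADase off and damaging it can activate the enzyme. Your only substitution is N112A, which disables catalysis and leaves the sensor intact, so that concern does not apply.

1. Express NAD+ per unit of tissue, relative to the empty-vector patch on the same leaf.
2. Compare wild-type ThsA with N112A, both with activated ThsB. This tests the requirement for ThsA catalysis.
3. Compare activated with dead ThsB, both with wild-type ThsA. This tests the requirement for signal production.
4. Treat plants as the replicates, and report both contrasts with confidence intervals.
5. Present the day-five death scores and blots alongside, including the ThsB-only patches to show that the producer is harmless at this dose.

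The slight dip with dead ThsB fits the mild resting activity of wild-type ThsA. Go ahead and report that killing under these conditions requires both catalytic activities.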